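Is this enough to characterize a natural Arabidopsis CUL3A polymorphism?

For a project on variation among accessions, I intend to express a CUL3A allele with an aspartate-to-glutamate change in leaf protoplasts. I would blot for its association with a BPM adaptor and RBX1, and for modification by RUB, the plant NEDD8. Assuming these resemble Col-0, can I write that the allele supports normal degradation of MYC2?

No, that sentence needs a measurement of MYC2. A cullin can have its partners and its modification and still leave substrate behind. This is established for the similarly mild human CUL3 E358Q, with SPOP and EWS–FLI1 in cultured cells. Plant alleles cannot be presumed either affected or safe.

Your main experiment should be a MYC2 blot from protoplasts given empty vector, Col-0 CUL3A or your allele. Use a range of matched expression levels below saturation, and keep proteasome inhibitors out. Unless the Col-0 protein plainly decreases MYC2, rework the conditions before interpreting anything.

Then test how much MYC2 the BPM protein pulls down with each cullin. Balance the MYC2 inputs so that a backlog cannot compensate for poor binding. This result ranks second, because a ligase might hold its substrate and still ubiquitinate it badly, whereas abundance reflects both steps.

Should your allele consistently remove less MYC2, confirm slower decay with a chase and report a defect. Should the dose responses agree, write that it is functional toward MYC2 under your protoplast conditions.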